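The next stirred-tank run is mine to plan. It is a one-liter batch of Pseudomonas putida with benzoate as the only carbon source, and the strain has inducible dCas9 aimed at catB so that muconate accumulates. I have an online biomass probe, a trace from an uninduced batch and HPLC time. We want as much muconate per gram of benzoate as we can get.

I will hold back the inducer until log biomass begins rising linearly, and inject it while blank-corrected biomass is under an eighth of the uninduced plateau. That leaves three doublings for diluting CatB. These cells need CatB to feed, so dosing at inoculation might hand the tank to the least repressed ones. Waiting can cut the minimum growth rate almost in half and send more carbon to product. Since that expectation comes from just one other target, I will check the yield against a batch induced from the start.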